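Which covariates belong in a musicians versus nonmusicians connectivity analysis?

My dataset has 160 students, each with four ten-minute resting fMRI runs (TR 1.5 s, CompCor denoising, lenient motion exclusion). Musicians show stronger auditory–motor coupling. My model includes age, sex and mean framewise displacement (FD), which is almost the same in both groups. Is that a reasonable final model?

I would expand the motion term. Expect overall magnitude to cover only about half the variation in motion features. Musicians could, for example, hold still and then shift abruptly while others wobble continuously, and your covariate would treat them alike.

For each FD trace, get:

- The mean, median, standard deviation, skewness and log maximum.
- The shape and log scale of a gamma fit.
- The proportion of maximal overlap wavelet variance in levels 3–5, and the log ratio of levels 1–2 to level 6. These levels suit your TR.
- All three Hurst indices from MATLAB's wfbmesti, which measure persistence.

Average the four runs, z-score across students, and do principal component analysis. See whether musicians differ on any feature or component, and replace mean FD with the top five scores. Don't discard the fifth for looking small, since it can still differ between groups.

Five is only a tentative starting point. Remove the scores from connectivity by regression, then run permutation-tested partial least squares between the features and residuals. If it finds anything, add a component and repeat.

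Show readers your original estimate too. Shrinkage could mean either artifact or real musicianship variance was removed.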